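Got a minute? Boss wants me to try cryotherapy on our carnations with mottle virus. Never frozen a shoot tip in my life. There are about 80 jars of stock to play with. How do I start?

Start with a small droplet vitrification pilot, using about ten jars and keeping the rest as backup. Confirm infection by ELISA or RT-PCR, then practise dissection until most unfrozen tips grow. Get trained in handling liquid nitrogen, with a face shield, cryogloves and good ventilation.

These are reasonable starting conditions, using sterile solutions in MS medium:

1. Cut 1 mm tips with about two leaf primordia from vigorous shoots three to four weeks after subculture.
2. Preculture for one to two days on 0.3 M sucrose.
3. Load for 20 minutes at room temperature in 2 M glycerol with 0.4 M sucrose.
4. Transfer to PVS2 on ice, comparing 20, 40 and 60 minutes. It contains 30% glycerol, 15% ethylene glycol and 15% DMSO (all w/v), plus 0.4 M sucrose.
5. Place tips in tiny PVS2 drops on sterile foil strips and plunge into liquid nitrogen for an hour.
6. Move the foil straight into 1.2 M sucrose at room temperature for 20 minutes. Be quick, because slow warming lets ice form.
7. Recover on MS with 3% sucrose, about 0.5 mg/L BA and 0.8% agar. Keep dark for a week, then move into light at 22 to 24°C. Use vented vessels, as carnations turn glassy easily.

For each timing, freeze 20 tips and take ten through the solutions without freezing. If both groups die, shorten the exposure. If only frozen tips die, lengthen it and check your transfer speed. Include ten untreated tips to check your cutting and medium.

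Count proper shoots at six to eight weeks and scale up the best treatment, keeping each regenerant as a numbered line. Test by RT-PCR, then again after about three months in the greenhouse. Carnation mottle virus spreads readily in sap, so sterilise tools between tips.

This virus can be stubborn. If everything stays positive, grow shoots at 36 to 38°C for three to four weeks before freezing, or before conventional culture of 0.2 to 0.3 mm meristems. If you must rely on freezing alone, try lengthening PVS2 exposure until only a few percent of frozen tips regrow, since the best timing for regrowth probably spares infected cells too. This is unproven in carnation, so allow a few hundred tips and test every regenerant.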